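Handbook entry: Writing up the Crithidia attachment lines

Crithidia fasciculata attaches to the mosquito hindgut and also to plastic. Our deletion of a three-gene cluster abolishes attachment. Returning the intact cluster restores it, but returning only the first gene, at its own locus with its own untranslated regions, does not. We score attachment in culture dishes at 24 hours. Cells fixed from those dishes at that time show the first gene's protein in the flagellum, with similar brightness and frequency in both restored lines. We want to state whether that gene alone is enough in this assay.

1. Compare where the protein was checked with where attachment was scored. An add-back can make protein in culture yet have none detectable inside an insect, even with transcript present, so failed rescue in an insect calls for staining gut-derived cells. Here both measurements come from the same dishes at the same hour, and the usual reading holds.

2. Plot attached cells per field for wild type, the deletion and both add-backs, showing each independent culture. The rescue by the intact cluster belongs in the figure because it ties the defect to the deleted region.

3. Place the existing staining beside the counts. It shows that the single-gene line had the protein in the right place and at a suitable level while failing to attach.

4. Write that the first gene alone is insufficient to restore attachment to plastic in the cluster deletion. Naming the surface and the background keeps the claim to what was tested. No mosquito infections are needed to support it.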